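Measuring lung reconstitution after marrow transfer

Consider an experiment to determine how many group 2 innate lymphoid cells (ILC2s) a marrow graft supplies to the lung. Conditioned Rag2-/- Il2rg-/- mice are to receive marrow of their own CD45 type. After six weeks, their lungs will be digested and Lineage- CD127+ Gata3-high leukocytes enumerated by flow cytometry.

Gata3 staining cannot establish where a cell came from. Some mice of this strain have a small lung population with that phenotype, negative for ST2 and CD25, without ever receiving marrow. Because not every laboratory detects it, the essential control is an identically conditioned, untransplanted group from the local colony.

Stain about three control lungs and one wild-type lung for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25. Include fluorescence-minus-one tubes and match event numbers to recipients. An empty host gate beside a populated wild-type gate indicates negligible background.

Where host cells appear and lack ST2 and CD25, require both on Lineage- CD127+ Gata3-high RORγt- cells, positioning gates against the controls. This gives a serviceable count of mature ILC2s, with an unknown error rate. Leave cells lacking either marker unassigned. Use a donor label or genotype sorted cells when those cells decide the conclusion, when host cells bear the markers, or when counts lie near background.

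Whichever way the check falls, keep the untransplanted group in the final design.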